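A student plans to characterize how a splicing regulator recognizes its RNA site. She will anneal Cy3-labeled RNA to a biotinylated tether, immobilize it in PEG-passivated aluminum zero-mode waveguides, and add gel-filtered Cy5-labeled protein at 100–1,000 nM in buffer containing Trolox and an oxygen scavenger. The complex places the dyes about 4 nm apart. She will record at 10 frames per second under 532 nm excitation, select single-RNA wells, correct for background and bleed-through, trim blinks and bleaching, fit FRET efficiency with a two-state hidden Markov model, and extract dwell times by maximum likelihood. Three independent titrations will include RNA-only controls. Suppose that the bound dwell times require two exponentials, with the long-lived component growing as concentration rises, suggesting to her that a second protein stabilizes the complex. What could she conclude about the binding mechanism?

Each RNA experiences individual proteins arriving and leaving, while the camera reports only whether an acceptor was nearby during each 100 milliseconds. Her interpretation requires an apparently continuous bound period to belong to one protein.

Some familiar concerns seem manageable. Gel filtration limits aggregates, and bleaching mainly shortens events. But must the nearby acceptor be on the RNA at all? Principles only make wall-bound protein a possibility. Measurements, so far only a few, indicate that it gives a fluctuating acceptor signal even when only the donor laser is on.

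Where sticking is slight and acceptor baselines are flat, efficiency assigns states adequately. Trouble is likelier with abundant labeled protein, as at her 1,000 nM, and with aluminum quenching Cy5, which can lower bound efficiency to 0.5–0.6. Stray signal of about 40% of the unbound donor intensity then reads as binding, inventing events and joining others into long dwells. The sign is an acceptor that wanders while the donor stays flat.

She should draw no mechanism yet. At 4 nm, real binding should clearly dim the donor, so she should rescore frames as acceptor intensity times the squared donor drop from its unbound plateau, set one threshold per trace, and see whether the slow component still grows.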